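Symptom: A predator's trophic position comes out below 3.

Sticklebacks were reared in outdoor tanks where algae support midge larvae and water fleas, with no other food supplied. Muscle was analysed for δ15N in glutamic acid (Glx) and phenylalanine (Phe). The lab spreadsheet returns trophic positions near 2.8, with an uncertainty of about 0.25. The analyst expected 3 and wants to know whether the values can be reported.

First check which animal was measured and what it ate. Low scores call for a different equation when the consumer is a spider. Spiders seem to add only about 1.9‰ to the Glx−Phe difference instead of 7.6‰, so the ordinary calculation leaves them about 0.75 short.

These samples are fish, and their food chain contains no spiders. The ordinary calculation is the right one:

TP = 1 + (δ15N_Glx − δ15N_Phe − 3.4) / 7.64

Confirm that the spreadsheet subtracts 3.4‰, the producer difference for algae, since algae support these tanks. Confirm also that the uncertainty includes measurement error, along with standard deviations of 0.9‰ for the algal value and 0.6‰ for the enrichment per step.

If both are in order, report the values as they stand. A result of 2.8 ± 0.25 is compatible with a fish that eats grazers. Do not borrow the spider term to lift it. That term does not extend to other predators, and it would inflate these fish by three quarters of a level.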